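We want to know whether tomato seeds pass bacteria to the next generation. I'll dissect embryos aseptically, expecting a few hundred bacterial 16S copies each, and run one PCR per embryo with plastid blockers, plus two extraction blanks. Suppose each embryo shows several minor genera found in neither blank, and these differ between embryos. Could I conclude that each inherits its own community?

Your evidence would be that rare things appear in one tube and not in others. But scarce molecules in a shared solution scatter that way unaided, because there are too few to reach every tube. Reagent DNA could give each embryo a private set of genera and bypass both blanks, so you'd see individual inheritance even if none existed.

You couldn't draw that conclusion, then. At one copy per PCR or fewer, minor contaminants routinely miss the controls. First test whether blanks divided before PCR agree on a dominant contaminant. If so, locate it in each embryo's reads. Believe genera that outnumber it, disregard those below about 20% of it, and count intermediate ones as likely only if they're in no blank. Without that steady benchmark, amplify each embryo's extract several times, and trust only genera that come back repeatedly and can't be attributed to the controls.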